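Dear student,

Potassium pours out of E. coli within minutes of adding colicin N, an antibacterial protein that needs a particular surface sugar. Delete the enzyme that attaches the sugar, and the leak stops. Delete one that supplies it, and the leak is nearly normal, possibly because enough receptor survives to bind the small dose.

The general point is that damaging a route needn't remove its product, and a little product may be plenty. That brings me to your plan.

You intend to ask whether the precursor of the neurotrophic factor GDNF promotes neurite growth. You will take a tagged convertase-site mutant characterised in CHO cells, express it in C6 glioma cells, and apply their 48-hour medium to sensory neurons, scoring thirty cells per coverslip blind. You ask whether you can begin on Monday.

You too are treating a damaged route as an absent product. Your mutation is the supply deletion, any mature GDNF is the surviving receptor, and your neurons are the responsive readout. Growth caused by mature protein would be chalked up to precursor. Unlike the microbiologist, you have no known clean deletion to switch to, because a different protease or site might do the cutting.

I don't know that C6 cells will do this. However, the GDF15 mutant R193A resists processing in SW480 cells and still yields mature-sized protein in Caco-2, possibly through a second motif at residues 209–212.

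So begin Monday by scanning your entire precursor for two arginines separated by two residues. Check that each predicted product keeps the tag. Then blot C6 medium from empty vector, wild type and mutant, beside CHO mutant medium. Treat the neurons if mature protein is negligible, and otherwise change the host or construct.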